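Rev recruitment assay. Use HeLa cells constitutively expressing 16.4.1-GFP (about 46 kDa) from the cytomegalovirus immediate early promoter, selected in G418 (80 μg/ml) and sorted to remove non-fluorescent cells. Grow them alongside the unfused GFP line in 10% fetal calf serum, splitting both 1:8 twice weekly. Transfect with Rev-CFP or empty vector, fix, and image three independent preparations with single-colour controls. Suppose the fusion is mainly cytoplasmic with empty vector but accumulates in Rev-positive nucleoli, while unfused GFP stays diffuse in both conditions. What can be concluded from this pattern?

Rev recruits 16.4.1-GFP to nucleoli, and recruitment depends on the 16.4.1 portion of the fusion. This supports an association between the two proteins in cells, either direct or through a shared partner.

Empty vector shows that transfection alone does not move the fusion. Unfused GFP stays diffuse, so Rev is neither attracting the tag nor drawing soluble proteins indiscriminately into nucleoli. Single-colour controls account for CFP bleeding into the GFP channel, and three preparations establish reproducibility.

One might wonder whether long-term expression from a strong promoter has stressed the cells or misplaced the protein. To explain this result, though, such an effect would have to produce nucleolar accumulation only when Rev is present. The Rev and empty-vector samples come from the same line, with the same history of expression, selection and sorting, and the fusion is cytoplasmic until Rev is supplied. The line also keeps the same 1:8 twice-weekly schedule as the GFP line, roughly a doubling every 28 hours, which argues against appreciable toxicity. Stable expression therefore does not undermine the comparison.

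The mainly cytoplasmic starting pattern is compatible with recruitment. A protein of about 46 kDa can enter nuclei slowly even without an import signal, and can look cytoplasmic if export or cytoplasmic binding predominates. Rev, which shuttles and concentrates in nucleoli, could carry it in or retain it after entry. Report the result as Rev-dependent nucleolar recruitment of 16.4.1, quantified as the nucleolar-to-cytoplasmic GFP ratio in each preparation.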